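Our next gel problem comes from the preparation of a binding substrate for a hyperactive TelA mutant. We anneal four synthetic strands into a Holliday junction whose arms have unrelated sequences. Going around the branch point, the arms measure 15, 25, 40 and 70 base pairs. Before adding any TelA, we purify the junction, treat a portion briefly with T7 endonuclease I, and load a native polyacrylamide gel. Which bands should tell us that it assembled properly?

Begin by asking where the junction came from. When hyperactive TelA itself builds a junction at an inverted repeat, this nuclease can release mostly individual arms, as if it had cut every strand. That can happen even with a few asymmetric positions at the centre of the repeat.

Ours, however, was annealed from synthetic strands, and its four arms are unrelated. It contains no inverted repeat, and TelA had no part in making it. This is an ordinary asymmetric junction, so we use the textbook rule: the enzyme nicks two opposing strands, and each product keeps two neighbouring arms.

Now add them up. Cutting along one axis joins 15 with 25 and 40 with 70, giving 40 and 110 base pairs. Cutting along the other joins 25 with 40 and 70 with 15, giving 65 and 85. Each pair totals 150, as it must, although the two pairs need not be equally abundant. Load untreated junction next door, and look for its slow band to give way to those nicked duplexes.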